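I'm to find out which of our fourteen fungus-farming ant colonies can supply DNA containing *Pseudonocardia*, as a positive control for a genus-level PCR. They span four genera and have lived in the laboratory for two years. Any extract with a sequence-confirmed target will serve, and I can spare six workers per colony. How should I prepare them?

Grinding whole workers is easiest, though it merges compartments, and merged compartments get mistaken for each other. A confocal focus aimed at a cell membrane does this when it picks up receptors beneath the surface.

With these ants, gut *Pseudonocardia* can masquerade as cuticular, and captives can also carry strains that wild workers lack. Either may well apply to ours. But both mislead only when someone infers body site or natural host range, and I just need template. The target amplifies wherever the bacterium lived and whenever it arrived.

I'll grind the six workers whole, extract each colony's pool, run the PCR with a blank, and keep an extract whose product sequences as *Pseudonocardia*.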